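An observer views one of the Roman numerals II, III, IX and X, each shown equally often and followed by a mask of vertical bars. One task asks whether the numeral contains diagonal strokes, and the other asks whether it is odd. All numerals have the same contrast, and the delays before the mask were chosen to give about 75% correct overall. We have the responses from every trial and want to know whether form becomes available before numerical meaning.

Calibrating pooled accuracy overlooks that bars may hide II and III best, making an apparently empty display a clue.

Suppose these are seen with probability a, the others with probability b, and unseen trials draw "no diagonals" with probability c. Form accuracy is

[a + (1 − a)c + b + (1 − b)(1 − c)]/2.

Subtracting its value at c = 0.5 leaves a gain of (c − 0.5)(b − a)/2. Parity splits both pairs and gains nothing.

So make a equal b. Measure each numeral's present/absent d′ at intermediate delays, adjust individual contrasts until they match, and retest, since this remedy remains unproven.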